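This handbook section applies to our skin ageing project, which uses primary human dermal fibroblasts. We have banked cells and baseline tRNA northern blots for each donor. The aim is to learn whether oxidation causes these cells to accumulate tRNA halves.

1. Start from the U2OS condition of 100 µM menadione for two hours. It both liberates RNases from RNH1 and inhibits RTCB ligase. Arsenite only liberates RNases, and peroxide only inhibits RTCB.
2. Include vehicle, 5 mM N-acetylcysteine, and menadione plus N-acetylcysteine. This antioxidant stops menadione-induced cleavage, whereas arsenite-induced cleavage continues and cannot safely be credited to oxidation.
3. Confirm with a non-thiol antioxidant, because thiols can trap menadione.
4. Titrate dose and time against halves and precursor tRNA-Tyr fragments, which mark RTCB inhibition. Evidence across labs is inconsistent, and fibroblasts may differ.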